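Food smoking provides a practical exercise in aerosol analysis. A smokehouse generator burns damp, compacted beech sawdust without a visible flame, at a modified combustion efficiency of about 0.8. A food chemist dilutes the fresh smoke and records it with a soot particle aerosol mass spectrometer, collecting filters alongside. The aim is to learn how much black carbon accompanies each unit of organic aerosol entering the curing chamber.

For such smoke, the black carbon (BC) sum must stop at C₄⁺. Larger clusters, probably formed when the laser chars organics, can inflate the result roughly tenfold. C₅⁺ is the largest contributor, so even the conventional C₁⁺–C₅⁺ sum is unsafe. Laser-off subtraction cannot remove this excess.

Fit clusters through C₂₅⁺, resolving C₅⁺ from C₂H₄O₂⁺, and constrain C₁⁺ from C₃⁺ using the calibrant's ratio. With signals in nitrate-equivalent mass, calculate BC = (C₁ + C₂ + C₃ + C₄)/(RIE × CE). Here RIE is the relative ionization efficiency for those four ions, and CE is collection efficiency. Divide by organic aerosol (OA) from the same laser-on periods. The artifact is likely when C₅⁺ is prominent and C₅⁺–C₂₅⁺ approach nine tenths of the cluster signal.

Support for this cutoff is still narrow and concerns BC/OA rather than absolute mass. Verify the ratio against EC/(1.8 × OC), using thermal-optical elemental carbon (EC) and organic carbon (OC). Correct OC for adsorbed vapor with a quartz filter behind Teflon, and replace 1.8 with a measured OA/OC when available.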